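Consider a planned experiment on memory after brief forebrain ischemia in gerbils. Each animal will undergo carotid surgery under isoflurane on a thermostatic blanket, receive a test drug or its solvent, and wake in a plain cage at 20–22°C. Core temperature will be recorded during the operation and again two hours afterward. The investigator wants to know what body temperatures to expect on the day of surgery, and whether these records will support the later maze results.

A blanket protects an animal only while it lies there. Rats kept warm under isoflurane can cool by 2–3°C within about an hour of waking in unwarmed cages, even after vehicle alone. Lingering impairment of temperature regulation is the likely explanation. The dip is known in hypertensive rats after abdominal surgery without stroke, so in gerbils it is a risk whose size and timing must be measured. Fever from the ischemia cannot be assumed to offset it.

Because cooling protects the brain, an unnoticed dip could affect both injury and later memory. A reading at two hours may come after the lowest point, and similar readings in the two groups may simply mean that both are cold.

House the gerbils singly from waking, with half of each cage over a 37°C mat for six hours so that they can leave the heat. First measure four to six animals at waking and at 20, 45, 60, 90 and 120 minutes, noting the air temperature. Adjust the warming and repeat until they stay within their normal range, then begin the main experiment.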